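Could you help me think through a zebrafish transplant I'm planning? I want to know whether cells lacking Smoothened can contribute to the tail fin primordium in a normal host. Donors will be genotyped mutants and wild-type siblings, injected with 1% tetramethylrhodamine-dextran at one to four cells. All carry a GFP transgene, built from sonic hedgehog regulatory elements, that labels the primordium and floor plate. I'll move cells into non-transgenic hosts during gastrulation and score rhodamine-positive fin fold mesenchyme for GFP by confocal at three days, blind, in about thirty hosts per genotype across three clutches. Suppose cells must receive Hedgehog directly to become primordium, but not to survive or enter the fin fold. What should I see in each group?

My first thought is that a GFP-negative mutant cell only tells me something if it could have switched the reporter on. Might losing Smoothened silence the transgene generally? To mislead me, that would have to abolish expression regardless of cell identity. But these elements report transcription of sonic hedgehog, which does not generally require receiving the signal, and zebrafish medial floor plate forms and expresses it largely independently of Smoothened. General failure is therefore unlikely, and green floor plate in mutant donors or their intact mutant siblings gives me a built-in check.

Next I wonder whether too few cells will reach the right place. The primordium is a small ventral patch, so many grafts will miss it even with wild-type donors. That lowers the yield in both groups, but it would only undermine the comparison if wild-type hits were very rare. Thirty hosts should be workable with reasonable targeting, and I would note which have labelled cells near the primordium. The dextran should still be visible at three days.

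So I expect rhodamine-positive fin fold mesenchyme in both groups, at broadly similar frequencies. With wild-type sibling donors, a subset of hosts should show rhodamine and GFP double-positive cells in the ventral caudal primordium, with donor mesenchyme elsewhere remaining GFP-negative. With mutant donors, essentially none of that mesenchyme should be green, even beside the primordium, because normal neighbours cannot rescue a failure to receive Hedgehog. The host's own primordium should form unlabelled, and any mutant cells landing in the floor plate can still be green.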